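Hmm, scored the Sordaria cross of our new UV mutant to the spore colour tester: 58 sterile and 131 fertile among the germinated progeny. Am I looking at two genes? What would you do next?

Possibly, but my bet is one gene with a skewed sample. Your counts clearly reject 1:1 (chi-square about 28) and only just fit the 1:3 expected if sterility needs two unlinked mutations (chi-square 3.3, p about 0.07).

The likeliest cause is that mutant spores germinate poorly, because of either the mutation itself or linked UV damage, possibly a rearrangement. You score only survivors, so even random picking needn't give 1:1. Losing a little over half of the mutant spores would give your ratio, with overall germination around 72% or lower, so check how many you plated. Next, if your tester is self-fertile, selfed perithecia may have added fertile progeny. That would show as an excess of the tester's spore colour, with a ratio nearer 1:1 in the other colour class, provided the loci are unlinked.

I'd then dissect 15 to 20 asci showing 4:4 colour segregation, which guarantees they are hybrid. Germinate the spores on medium with about 0.5% sodium acetate, keep slow starters, and score fertility beside both parents, allowing an extra week. One gene gives four sterile and four fertile in every complete ascus, whereas two required genes give a mixture of four, two and no steriles. Where spores fail, mostly fertile survivors point to loss of the mutant class.

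If too few asci are complete, backcross three or four sterile progeny and count germination. A return to 1:1 would suggest a single sterility gene, with other UV damage skewing the first cross. Closely linked damage can persist, so a continuing skew with poor germination still wouldn't establish two genes.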